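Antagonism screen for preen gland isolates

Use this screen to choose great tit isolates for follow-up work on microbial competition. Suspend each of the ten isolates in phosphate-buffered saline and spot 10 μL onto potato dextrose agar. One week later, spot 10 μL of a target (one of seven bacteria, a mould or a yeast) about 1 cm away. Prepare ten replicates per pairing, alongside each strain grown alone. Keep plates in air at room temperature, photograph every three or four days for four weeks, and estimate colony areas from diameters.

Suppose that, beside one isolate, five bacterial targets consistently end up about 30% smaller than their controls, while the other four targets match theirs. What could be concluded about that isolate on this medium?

A colony expands by drawing nutrients from the surrounding agar, and substances released by a neighbour diffuse through that same agar. The week's head start lets the isolate alter the medium before the target arrives, and small molecules can cross 1 cm within a day or so.

Some colonies may still be expanding at four weeks, but this does not undermine the comparison. Each target is judged against its own control at the same age, so neither needs to have reached its final size, and the photographs show when the gap developed.

A consistent 30% reduction across ten replicates therefore shows that the isolate restricts colony growth of those five bacteria on potato dextrose agar under these conditions. The effect is selective, with no detectable inhibition of the other two bacteria, the mould or the yeast. Whether it works through an antimicrobial compound, a pH change or nutrient depletion is a question for the next stage. Record the isolate as antagonistic to the five targets and take it forward.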